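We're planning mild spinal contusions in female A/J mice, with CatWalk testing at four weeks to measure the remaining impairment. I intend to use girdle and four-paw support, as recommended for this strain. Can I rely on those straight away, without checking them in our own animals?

Start with them, but verify them. They detect mild contusion in A/J males at eight weeks, when regularity index and print position can miss it and even shams score poorly. That may not carry over to females at four weeks.

Record at least three uninterrupted crossings per mouse, with speeds, before surgery and at your endpoint. Inspect the baseline in female A/J shams, then compare injured mice with them on both support measures, adjusting for speed. Collect Basso Mouse Scale scores to interpret any null result. Adopt the measures once they separate your groups.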